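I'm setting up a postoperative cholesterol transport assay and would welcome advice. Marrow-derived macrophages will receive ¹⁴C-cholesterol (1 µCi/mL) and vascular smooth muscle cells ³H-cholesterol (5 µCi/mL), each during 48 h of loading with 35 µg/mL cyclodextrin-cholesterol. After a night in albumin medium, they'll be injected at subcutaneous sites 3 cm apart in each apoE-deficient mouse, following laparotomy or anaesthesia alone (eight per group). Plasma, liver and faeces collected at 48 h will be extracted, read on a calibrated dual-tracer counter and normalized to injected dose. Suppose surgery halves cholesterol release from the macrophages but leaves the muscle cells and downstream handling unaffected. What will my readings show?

The two cell populations share the mouse's HDL, so competition is worth considering. For it to matter, their cholesterol would have to occupy a substantial part of the acceptor capacity. Even with the low HDL of apoE-deficient mice, typical grafts release little compared with whole-body turnover, and sites 3 cm apart will not compete locally. Halving one graft's output should barely affect the other.

Carbon-14 also spills into the tritium window, especially in coloured liver and faecal extracts. Uncorrected, a fall in carbon-14 could produce a smaller false fall in tritium. Your calibrated dual-tracer counting corrects this, provided the quench curves cover those extracts, and the fivefold higher tritium labelling gives further margin.

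You should therefore see ¹⁴C, as a percentage of injected dose, at roughly half the anaesthesia-only value in plasma, liver and faeces, while ³H stays essentially unchanged in all three. The dose-normalized ¹⁴C/³H ratio will also roughly halve, assuming the suppression lasts through most of the 48 hours. Absolute recoveries of the two labels need not match, so compare each with its own control. That pattern would support a macrophage-specific reduction in release with downstream transport intact.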